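Dear student,

Seeing no rise in the activation marker c-fos, you might decide that an engineered Gs-coupled receptor in mouse hunger neurons had failed. Yet it can be driving days of feeding. Nobody knows why the marker stays quiet.

You might equally call a trout vaccine harmless from a low score for abdominal adhesions, though fish can develop pigmentation and fluid without them. Each verdict rests on one consequence that a real effect can skip. This brings me to your plan.

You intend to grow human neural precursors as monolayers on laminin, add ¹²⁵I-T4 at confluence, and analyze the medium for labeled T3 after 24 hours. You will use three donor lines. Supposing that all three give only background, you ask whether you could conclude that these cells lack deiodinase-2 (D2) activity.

Your equivalent of c-fos or adhesions is hormone arriving outside the cell. Day-20 cerebral organoids, also largely precursors, can release no detectable T3 although their D2 works, perhaps because they keep it. I don't know that monolayers do this, but you could conclude only that release was undetectable.

To settle it, please assay sonicates of sister wells, adding 10 nM unlabeled T3 to compete for deiodinase-3, which degrades the product. Try 50–100 µg protein with 20 mM dithiothreitol and 1–2 nM T4 plus tracer, for 1–3 hours at 37°C, then extract the entire mixture. If D2 is present, labeled T3 should exceed tissue-free blanks, and 100 nM unlabeled T4 should suppress it.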